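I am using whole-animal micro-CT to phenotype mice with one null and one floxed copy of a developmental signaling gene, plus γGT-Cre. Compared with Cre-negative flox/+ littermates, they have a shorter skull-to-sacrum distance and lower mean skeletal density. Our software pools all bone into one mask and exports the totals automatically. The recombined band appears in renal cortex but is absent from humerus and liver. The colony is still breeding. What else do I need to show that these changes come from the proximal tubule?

A quick reading of those totals could blame the kidney for defects that arose in the backbone. γGT-Cre can recombine in spine while sparing long bone. Vertebrae, spinal cord and limb bones have different embryonic origins, and even fleeting embryonic Cre activity leaves permanent deletion. The first three steps matter most.

1. Assay excision separately in kidney cortex, long bone, lumbosacral vertebrae, spinal cord and tail vertebrae, then add intestine and endocrine organs. Use several mice, including any with deformities. Make sure the assay distinguishes new excision from the inherited null. If their products are identical, quantify loss of the intact floxed allele. Screen for germline deletion in ear or muscle, since tail signal could be regional.
2. Open every scan and look for vertebral wedging and fusion. Score tails from birth and report malformation frequency by genotype. Congenital, focal defects suggest a developmental cause, especially if they resemble your gene's known neural or skeletal phenotypes.
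3. Split the mask and report limb length and density separately. A positive spine makes trunk length and pooled density potentially confounded. Changes in excision-negative limbs, supported by mineral and hormone data, make a stronger case for a systemic effect. Both effects can coexist.
4. Map any spinal recombination with a Cre reporter in embryos and adults, and check whether the labeled cells express your gene. If they never do, excision may be harmless.
5. Add Cre-negative null/flox controls, because your present comparison also includes body-wide loss of one copy.
6. Repeat with an independent or adult-induced proximal tubule driver. A defect that vanishes despite comparable renal dysfunction suggests an extrarenal or developmental origin.

The evidence for this spinal activity is narrow, and the responsible cells are unidentified, so your cross may behave differently. Until you sample the spine, name the tissues tested and state that axial deletion has not been excluded.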